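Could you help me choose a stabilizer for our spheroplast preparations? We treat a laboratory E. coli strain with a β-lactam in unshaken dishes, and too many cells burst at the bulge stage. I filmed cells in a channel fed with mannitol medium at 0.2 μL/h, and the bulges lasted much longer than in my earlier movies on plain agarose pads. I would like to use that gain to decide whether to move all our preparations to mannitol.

That gain could promise protection that your dishes will never see. Even slow flow can detach bulges, which stop enlarging and linger without any stabilizer.

First, repeat the channel run without mannitol, keeping the drug, rate and medium switch identical. Next, score detachment in both runs as an outcome competing with rupture, recognizing it by a gap or independent movement. Favor mannitol if attached bulges rupture later than in that control, and report the detached fractions alongside. The size of the flow effect is poorly established, so confirm the benefit in a dish before switching.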